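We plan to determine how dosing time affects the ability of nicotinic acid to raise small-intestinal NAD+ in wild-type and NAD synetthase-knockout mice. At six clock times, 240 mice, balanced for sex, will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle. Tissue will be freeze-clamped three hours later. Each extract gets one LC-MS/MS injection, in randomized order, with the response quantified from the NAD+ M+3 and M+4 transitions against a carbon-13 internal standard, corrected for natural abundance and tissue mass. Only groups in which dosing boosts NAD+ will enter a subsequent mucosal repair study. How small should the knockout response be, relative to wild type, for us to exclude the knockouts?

Nicotinic acid reaches NAD+ through NAAD, whose amidation requires NAD synthetase. The knockouts should therefore make little labeled NAD+, suggesting a cutoff at some small fraction of wild type. That reasoning assumes that the labeled signal is measured faithfully and that it represents growth of the NAD+ pool.

Counting M+3 and M+4 accommodates deuterium loss during redox cycling, while freeze-clamping and randomization address degradation and drift. However, vehicle animals have essentially no label whatever their pool size, so these transitions measure incorporation. Wild-type intestine could replace much of its NAD+ with labeled molecules without gaining any.

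The reverse could occur in knockouts. Gut bacteria deamidate host nicotinamide to nicotinic acid, which knockouts cannot use. If a large dose reduced that loss, or accumulated metabolites slowed NAD+ consumption, unlabeled NAD+ could rise unseen. Bacteria could also convert the dose to labeled nicotinamide, bypassing the knockout. The size of these effects is uncertain, but ordinary turnover alone breaks the link between labeling and a boost. With one injection per extract, an unrecorded M+0 signal cannot be recovered from the data.

Dosed knockouts are also likely to accumulate d4-NAAD. Since NAAD is one dalton heavier than NAD+, this falls at M+5, outside the analyte channels. But if the internal standard is the common carbon-13 version with five labeled atoms, the two share a nominal mass and can share fragments. Coelution would inflate the standard and depress calculated NAD+ specifically in dosed knockouts.

No knockout-to-wild-type ratio from this readout is therefore a safe basis for exclusion, and it could also admit wild-type groups with no real boost. Before running the extracts, add the M+0 transition and confirm that NAAD separates chromatographically from NAD+. Then compare total NAD+ with vehicle for each genotype and clock time, excluding knockouts where the confidence interval rules out an increase large enough to matter for repair.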